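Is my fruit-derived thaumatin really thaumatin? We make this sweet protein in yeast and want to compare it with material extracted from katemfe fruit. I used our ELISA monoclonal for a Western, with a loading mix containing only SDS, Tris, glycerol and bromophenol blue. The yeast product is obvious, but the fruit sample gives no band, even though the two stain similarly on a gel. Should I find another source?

First rerun both samples with and without 75 mM DTT. Heat them at 95 °C for ten minutes, load 2 µg each, and separate reduced from unreduced lanes. Use whichever preparation makes the fruit protein detectable at the right size.

Your yeast band only validates conditions for the yeast product. Natural Ara h 2 from roasted peanuts, for example, can escape antibody 1C4 until reduced, although recombinant versions need no reduction. That may not extend to thaumatin, and some antibodies need disulfides intact, but neither thaumatin's many disulfides nor your ELISA settles the question.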